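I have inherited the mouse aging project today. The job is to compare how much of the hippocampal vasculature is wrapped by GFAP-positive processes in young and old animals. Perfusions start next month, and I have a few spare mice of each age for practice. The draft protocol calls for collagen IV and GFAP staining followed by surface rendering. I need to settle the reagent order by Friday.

My denominator has to include every vessel. In perfusion-fixed rats, collagen IV often fades where GFAP is heaviest, despite pepsin, which pulls coverage down. That evidence is thin and may not transfer, so I will test both ages against an independent label.

Tomato lectin could miss over a third of mouse vessel area, and fluorescent gelatin could cost me GFAP signal. I will try a cold dextran–acrylamide cast, checking continuity against CD31 and GFAP against ordinary fixation. Collagen stays as my mask only if it continues through the heavily wrapped stretches.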